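A microbiologist would naturally assume that the assay showing the largest CRISPR effect is also the most sensitive. Yet a weakened defence can fail a phage plaque test completely while still rejecting plasmids, probably because repeated infection cycles mask partial protection.

Likewise, directly labelled antibodies that readily find cytokeratin-rich tumour cells in blood overlook most cells with little of that protein, many of which appear with brighter staining. The mechanisms differ, but both tests were chosen on strong performers and record weak ones as absent.

**Worked case**

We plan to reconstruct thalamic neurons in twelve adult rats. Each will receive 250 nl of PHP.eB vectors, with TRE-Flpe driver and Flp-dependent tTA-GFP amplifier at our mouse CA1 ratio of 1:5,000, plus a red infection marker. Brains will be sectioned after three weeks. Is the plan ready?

This recipe, too, has proved itself only on a strong performer, and a target with a higher threshold could give nothing. CA1 matches the intact defence or the bright tumour cell. Thalamic neurons might be the weak counterpart, leaving twelve brains infected but unlabelled. Here we would adjust the input and keep the assay.

Run a pilot first, because the ratio depends strongly on cell type: mouse Purkinje cells need about 1:30, or 30–300 times more driver than CA1. Span 1:10,000 to 1:10 in tenfold steps. Maintain 60% amplifier, as switching depends nonlinearly on genomes per cell. Strong marker with scant GFP calls for more driver.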